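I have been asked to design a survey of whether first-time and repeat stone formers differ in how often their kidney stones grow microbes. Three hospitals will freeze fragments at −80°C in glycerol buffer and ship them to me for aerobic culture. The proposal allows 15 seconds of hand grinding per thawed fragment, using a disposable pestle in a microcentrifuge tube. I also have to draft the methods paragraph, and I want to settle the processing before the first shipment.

A disposable pestle is still brief hand grinding, which leaves about a quarter of the stones positive by bead beating looking negative. I would undercount, and even heavily colonized stones could slip through.

Instead, I will give each fragment one 15-second run in a bead mill, with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline. After 10 minutes on ice and a pulse spin, I can plate 10 µL each on blood and MacConkey agar and incubate for 48–72 hours at 37°C in 5% carbon dioxide. A buffer blank will follow every step.

What can my paragraph claim? I can safely write, "Bead beating was chosen because it detects more positive frozen stones in aerobic culture than brief grinding does." Adding "by releasing trapped organisms" would turn a possibility into a fact, when differences such as fragment mass might account for part of the gap. Claiming superiority over thorough grinding, or for anaerobes, would also overreach.

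I will beat the stones from all three hospitals and use the narrower sentence.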